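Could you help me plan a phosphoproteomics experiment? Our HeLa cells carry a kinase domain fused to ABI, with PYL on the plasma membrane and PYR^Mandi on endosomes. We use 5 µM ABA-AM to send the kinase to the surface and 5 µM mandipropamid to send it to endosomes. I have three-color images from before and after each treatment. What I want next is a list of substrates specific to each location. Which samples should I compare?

Settle the ABA-AM dose before harvesting anything. At 5 µM it can weakly activate PYR^Mandi despite competing PYL, so endosomal substrates could appear in your surface sample and look shared. Mandipropamid should not cause the reverse error.

Measure kinase colocalization with both anchors in your existing images, then repeat with decreasing ABA-AM. Around 200 nM, expect off-target binding under 10%, although support is limited and comes from COS-7 cells. Once your own images show selective, adequate surface recruitment, compare each treatment with vehicle and then with the other, allowing for unequal recruitment.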